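A time limit fitted to fast cases files the slow ones among the failures. I've just read two examples. One is a TANGO2-family protein whose binding to oxidised heme can take hours to appear in a spectrum, perhaps because it favours the reduced form. An early measurement suggests that it doesn't bind.

The other concerns enzymes that break open bacteria. Impaired variants may leave a suspension turbid throughout a run that is ample for the normal enzyme, and clear it afterwards. Both errors are avoided by watching until the signal levels off.

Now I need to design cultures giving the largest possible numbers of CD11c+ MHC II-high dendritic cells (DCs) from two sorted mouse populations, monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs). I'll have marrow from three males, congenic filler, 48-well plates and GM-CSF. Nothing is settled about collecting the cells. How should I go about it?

I have two starting materials and no guarantee that they keep the same pace. Any common cutoff that suits the quicker will shortchange the other. The customary days 6–9 would treat MDPs like the normal enzyme and GMPs like the sluggish variant, and I'd come away thinking GMPs nearly barren. Waiting for a plateau won't quite do, though, because living cultures can decline. I need each peak.

The dates are facts about these cells that my reading couldn't predict. MDP-derived DCs peak by about day 7 and are mostly CD32b-negative then. GMP-derived DCs peak after the second week and are mainly CD32b-positive. I'll seed 750 progenitors with 50,000 filler cells per well, replace half the medium every three to four days, and harvest MDPs at one week. GMP plates get three weeks, with replicate counts on days 7, 14, 17 and 21. I'll choose their harvest by donor DC number, since percentages can rise while numbers fall.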